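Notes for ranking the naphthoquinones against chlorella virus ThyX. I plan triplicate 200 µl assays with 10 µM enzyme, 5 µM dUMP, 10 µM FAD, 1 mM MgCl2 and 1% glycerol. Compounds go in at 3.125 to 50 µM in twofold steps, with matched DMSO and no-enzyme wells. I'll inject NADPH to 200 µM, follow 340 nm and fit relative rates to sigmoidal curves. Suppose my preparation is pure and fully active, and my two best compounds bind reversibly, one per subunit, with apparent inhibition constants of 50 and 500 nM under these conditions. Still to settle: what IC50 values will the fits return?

Your 340 nm signal follows NADPH consumption. With no folate present, this is ThyX's oxidase activity, and the rate reflects how much enzyme remains uninhibited. Naphthoquinones can absorb at this wavelength or accept electrons from flavins, which could offset the trace or hide some inhibition. A constant absorbance won't affect the slope, though, and enzyme-dependent redox cycling should show up as residual or rising rates at high doses.

The larger problem is that you have 10 µM enzyme, which is 200 and 20 times the two inhibition constants. Almost every inhibitor molecule added at the lower doses will be bound, so you must supply about 5 µM just to occupy half the sites. For this tight-binding case, the IC50 equals the apparent inhibition constant plus half the site concentration.

Imagine that there were no potency difference at all, and both compounds bound infinitely tightly. You would still get convincing curves with midpoints at 5 µM. Your actual curves will look much the same: the stronger compound should leave roughly 69%, 38% and 2% activity at 3.125, 6.25 and 12.5 µM, and the weaker roughly 71%, 44% and 12%. Neither the DMSO nor the no-enzyme wells will reveal this depletion.

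The fits will therefore return about 5 µM for both, theoretically 5.05 and 5.5 µM, with steep slopes. The tenfold affinity difference shrinks to about 10%, too little to rank reliably with twofold steps. This assumes 10 µM subunits; if you meant tetramers, both values will be near 20 µM. To rank them, lower the enzyme towards 50 nM sites or less, extend the dilutions into the low nanomolar range, and fit the Morrison equation. You will probably need longer runs or a more sensitive readout, such as tritium release with folate present.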